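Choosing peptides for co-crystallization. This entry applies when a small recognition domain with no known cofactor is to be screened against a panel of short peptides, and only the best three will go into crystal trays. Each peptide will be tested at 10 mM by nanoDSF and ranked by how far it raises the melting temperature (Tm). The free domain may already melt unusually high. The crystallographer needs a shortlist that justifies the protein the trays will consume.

The shortlist depends on a sound baseline. The cell-wall-binding domain of Trichophaea saccata GH24 muramidase melts lower after Chelex treatment, probably because it loses stabilizing stray metal. Check other domains for this before ranking, since neither purity nor a clean untreated melt excludes it.

1. Reserve half of the protein and of each peptide stock untreated. You need both halves to see whether treatment matters.

2. Wash Chelex and equilibrate it with assay buffer until the pH is steady. Fresh resin is alkaline, and a pH change can itself move Tm.

3. Gently mix protein, buffer and every peptide with resin in separate tubes, trying 50 mg/mL for one hour first. Do not skip the peptides. At 10 mM, a metal impurity of just 0.1 mol% delivers 10 µM metal, which could make a poor binder look promising.

4. Transfer the liquids off the resin into metal-free plastic, and remeasure pH and protein concentration, since treatment can change either.

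5. Melt treated protein alone and with treated peptides, alongside the equivalent untreated set. Use triplicates at one concentration and ramp rate so that they are comparable, and cover every pH you will report.

6. Calculate Tm(untreated) − Tm(treated). If chelation changes nothing beyond scatter, direct melting is adequate.

7. For a larger drop, add about 1 mM pH-matched EDTA to untreated protein and about one equivalent of zinc to treated protein. A similar fall with EDTA and a rebound with zinc support metal removal. Without them, investigate other metals, pH and protein damage before accepting treated values.

8. Score each peptide as Tm(treated, with peptide) − Tm(treated, alone). A lower baseline need not erase binding: the muramidase domain keeps its triglycine shift at pH 8.5.

9. Record the treatment and mark untreated figures "as purified" to prevent mix-ups. With any drop verified, send the three peptides with the largest reproducible treated shifts for crystallization.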